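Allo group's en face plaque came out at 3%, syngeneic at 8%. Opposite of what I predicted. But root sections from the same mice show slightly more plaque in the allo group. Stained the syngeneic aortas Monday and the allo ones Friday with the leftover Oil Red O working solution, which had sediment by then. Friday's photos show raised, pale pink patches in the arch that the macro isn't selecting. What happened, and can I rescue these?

Friday's stain almost certainly failed, and you can probably rescue the aortas. Oil Red O working solution precipitates within hours, so little dye remained after four days. Those raised pink patches are very likely plaque falling below the macro's threshold, which would explain the disagreement with your roots.

Provided the tissue has stayed wet in fixative or PBS, restain both groups together. Mix three parts 0.5% Oil Red O stock in isopropanol with two parts water, stand for ten minutes, filter and use within two hours. Rinse the aortas in water, dip in 60% isopropanol, stain for 20 to 30 minutes, differentiate briefly in 60% isopropanol and return to water. Try one from each group first, and remove any adventitial fat, which stains brightly and shows through the wall.

Photograph everything submerged in one session with fixed exposure and white balance. Apply one threshold to coded images and check each overlay by eye. Just lowering the threshold for Friday's photos would leave group and staining batch confounded.

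If the tissue is gone, trace the raised lesions by hand in both sets of photos and rely mainly on the roots. If patches stay pale in fresh stain, section one, since it could be a cellular, lipid-poor lesion. Set aside the 3% versus 8% result, and put both groups in every future staining batch.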